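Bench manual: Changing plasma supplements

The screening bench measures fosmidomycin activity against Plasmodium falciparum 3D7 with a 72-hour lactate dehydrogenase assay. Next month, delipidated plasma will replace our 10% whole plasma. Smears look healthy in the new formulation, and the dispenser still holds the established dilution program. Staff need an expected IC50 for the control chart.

The usual practice is to keep the old target, since fosmidomycin barely binds plasma proteins. This overlooks prenol salvage. Whole plasma, even at 10%, gives drug-treated parasites a protective lipid, probably geranylgeraniol, so delipidation makes them about three times as sensitive.

1. Prepare both media from each donor, so that donor variation cancels.
2. Dialyze the extracted portion to clear solvent. Support growth with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, none of which replaces prenols.
3. **Reprogram the midpoint to one third of the old IC50.** Use twofold steps to sixteenfold above and below, adjusting to capture both plateaus.
4. Assay the media side by side and calculate the geometric mean of IC50(whole)/IC50(delipidated). Set the chart from your measurements, because the threefold estimate has limited support.
5. Verify rescue with 5 µM geranylgeraniol over a higher drug range. If available, test a prenol kinase knockout over a much lower range. It should barely respond to delipidation, so a matching shift suggests an artifact.
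6. Record the supplement on every chart, because some salvage continues in both delipidated plasma and lipid-rich albumin.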